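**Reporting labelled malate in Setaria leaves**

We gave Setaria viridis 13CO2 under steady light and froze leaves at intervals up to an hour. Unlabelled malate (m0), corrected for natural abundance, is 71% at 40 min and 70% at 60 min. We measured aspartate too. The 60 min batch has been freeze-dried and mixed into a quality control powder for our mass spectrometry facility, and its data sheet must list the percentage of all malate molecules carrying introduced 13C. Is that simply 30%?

**Best answer**

It is. Take 100 − m0 for the 60 min batch and report 30%.

That subtraction causes trouble when someone equates the answer with the malate operating in the C4 cycle. An hour is probably long enough for non-photosynthetic malate to gain label too, making the figure a ceiling on the cycling pool. For that purpose, one fits malate m0 against aspartate m0 in individual samples from 0–20 s and uses 100 minus the intercept. Evidence on the size of the discrepancy is mixed, so anyone after that pool should calculate it both ways in their own leaves.

Your data sheet asks about all the malate in a powder. A labelled molecule counts whichever pathway made it and however long that took, and your measurement gives that quantity directly. An early regression would leave out molecules you need to include.

Extract several portions of the finished powder, calculate 100 − m0 for each, and give the mean and its uncertainty. State that it is the percentage of molecules labelled, corrected for natural abundance.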